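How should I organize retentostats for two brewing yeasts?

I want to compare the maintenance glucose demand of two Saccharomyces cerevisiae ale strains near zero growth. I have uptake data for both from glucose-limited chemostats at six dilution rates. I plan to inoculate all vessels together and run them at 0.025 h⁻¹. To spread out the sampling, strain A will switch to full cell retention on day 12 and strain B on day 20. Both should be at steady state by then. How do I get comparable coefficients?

Best answer: Give both strains the same time in the chemostat by inoculating B eight days later. Your plan gives A 7.2 volume changes and B 12, so any strain difference would be confounded with culture history.

Passing five volume changes shows that the original medium has washed out. It does not show that cells will adapt equally when glucose becomes scarcer, even if there were too few extra generations for mutants to take over. In recombinant Komagataella phaffii at your dilution rate, roughly an extra week can nearly double subsequent maintenance and lower viability and biomass yield. The evidence is narrow, so match durations as a precaution without assuming that factor for ale yeast.

1. Set a minimum and a maximum duration. Volume changes equal dilution rate times hours. About seven, or 280 hours here, is a provisional target. Confirm steady state before switching.

2. Schedule each inoculation backward from its switch date. If a run overruns, analyze it separately. Replicated runs at two or more durations will show how much slack your strains allow.

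3. Measure dry weight and viability throughout retention. Account for death when calculating growth, because the filter keeps dead cells too.

4. Fit each biomass curve with qS = μ/YXS + mS + qP/YPS. Here qS and qP are uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Drop the last term if production is negligible.

5. Predict each curve from that strain's chemostats. Regress product-corrected uptake against growth rate in moving windows of three dilution rates, using the range where the parameters stabilize. With negligible death and production, viable biomass approaches perfusion rate times feed glucose concentration divided by mS. If a run falls short, check chemostat duration, filter leakage and feed errors before blaming the strain.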